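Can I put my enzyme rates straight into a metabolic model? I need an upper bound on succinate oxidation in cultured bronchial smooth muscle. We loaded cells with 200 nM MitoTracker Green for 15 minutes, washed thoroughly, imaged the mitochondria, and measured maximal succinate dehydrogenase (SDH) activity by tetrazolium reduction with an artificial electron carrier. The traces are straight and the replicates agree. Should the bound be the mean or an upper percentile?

**Best answer:** Use neither yet, because both are probably too low. That MitoTracker Green loading can depress SDH activity despite washing and an artificial carrier, and straight traces don't exclude this. No general correction factor exists. Assay unlabelled sister cultures and base your bound on those, remembering that it describes capacity under assay conditions.

If the model needs volume and activity from the same cell, use matrix-targeted GFP, which appears to spare activity. It gives higher volume densities than MitoTracker, so don't mix labels. The evidence is limited, so check GFP cells against unlabelled ones.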